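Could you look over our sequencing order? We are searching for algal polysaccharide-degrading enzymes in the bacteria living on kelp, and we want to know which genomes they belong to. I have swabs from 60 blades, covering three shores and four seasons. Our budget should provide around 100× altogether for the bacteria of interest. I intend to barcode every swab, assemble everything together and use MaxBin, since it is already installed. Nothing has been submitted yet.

Change either the swab count or the software before ordering. Sixty libraries leave about 1.7× each, and coverage-based binners such as MaxBin can lose much of their accuracy on such sparse profiles.

If you keep MaxBin, sequence twelve swabs, one per shore and season, at about 8×. Assemble them together, but supply twelve separate abundance files so that the differences between swabs survive. You may miss short-lived colonists.

If every blade matters, sequence all sixty and use MetaGen. Give it raw read counts per swab for contigs longer than 1 kb. It fits a multinomial mixture, learning what share of each genome's reads falls in each swab and assigning contigs to the best-fitting pattern. Low counts are part of that model, so added swabs tend to help. Let BIC select the number of bins, and expect incomplete strain separation.

Experience differs between labs, so rehearse both options on simulated kelp communities totaling 100×, with 5, 12, 20, 40 and 60 samples. Compare precision, recall and adjusted Rand index. Screen the real bins with single-copy genes before attributing enzymes to them.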